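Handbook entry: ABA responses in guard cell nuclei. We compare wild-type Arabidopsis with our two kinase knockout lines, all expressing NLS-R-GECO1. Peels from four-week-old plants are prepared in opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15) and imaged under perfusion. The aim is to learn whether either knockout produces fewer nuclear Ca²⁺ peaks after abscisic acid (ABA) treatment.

1. Illuminate peels in complete buffer for three hours to open the stomata.
2. Record a five-minute baseline in the same buffer without CaCl₂. Despite the high potassium, 20 µM calcium can drive nuclear fluctuations that make a weak mutant look normal.
3. Add ABA in that recording buffer, because returning calcium would be a second stimulus.

This advice rests on one laboratory's work with one sensor. Beforehand, run full-length vehicle recordings with and without calcium, and confirm that omission quiets nuclei while wild type still responds to ABA.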